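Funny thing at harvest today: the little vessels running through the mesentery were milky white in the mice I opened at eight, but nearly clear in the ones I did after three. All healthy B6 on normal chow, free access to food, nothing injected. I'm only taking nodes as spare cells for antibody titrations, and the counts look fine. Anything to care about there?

No, that's normal, and your cells are fine for titrations. Those vessels are mesenteric lymphatics, and the white is chyle, which is lymph carrying dietary fat. Mice eat mostly in the dark, so on a standard light cycle they're still absorbing their night's food at eight. By mid-afternoon they've eaten little for hours and the lymph clears.

Harvest whenever suits you. If a morning prep looks a little cloudy, the fat will come off with the supernatant in your usual wash.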